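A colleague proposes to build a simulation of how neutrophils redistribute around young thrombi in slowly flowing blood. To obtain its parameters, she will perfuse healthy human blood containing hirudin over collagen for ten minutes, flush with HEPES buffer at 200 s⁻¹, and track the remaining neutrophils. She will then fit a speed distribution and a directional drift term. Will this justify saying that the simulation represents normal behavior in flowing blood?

It will not. That flush slows healthy neutrophils and takes away their upstream bias, so the simulation would inherit speeds that are too low and miss the drift against the current.

She should collect tracks in labeled whole blood perfused continuously at 100 s⁻¹. Flushed tracks qualify only after a check in a few healthy donors: both channels show upstream bias at the same shear rate, and the one switched to buffer retains speed and direction against a partner simultaneously switched to more blood. I recommend fitting both parameters to the flowing-blood recordings.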